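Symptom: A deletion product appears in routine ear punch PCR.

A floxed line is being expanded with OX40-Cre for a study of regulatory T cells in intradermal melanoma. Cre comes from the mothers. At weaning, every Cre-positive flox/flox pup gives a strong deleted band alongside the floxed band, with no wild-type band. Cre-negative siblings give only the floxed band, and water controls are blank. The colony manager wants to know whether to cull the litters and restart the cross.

Likely cause: The punch contains plenty of epidermis and hair follicles, where OX40-Cre recombines extensively even in healthy animals. Keratinocytes would supply the deleted product, and dermis and cartilage the floxed one. Reading this as germline deletion would waste usable mice.

Check: Keep the litters. Repeat the PCR on sorted B cells, which should be unrecombined, and on sorted keratinocytes. Deletion in keratinocytes but not B cells, with clean Cre-negative siblings, supports local recombination. Substantial deletion in B cells suggests an inherited allele. This band pattern is inferred from where the driver acts, so confirm it in your line. Continue maternal transmission, because the male germline does recombine frequently.

Consequence for the study: Tumors in these mice would grow beneath mutant epidermis, so growth differences could not be assigned to T cells. Transplant their marrow into irradiated, congenic, Cre-negative recipients, using Cre-positive donors with wild-type target alleles for comparison. Allow eight to twelve weeks and check chimerism before implanting tumors. Alternatively, transfer large numbers of purified T cells into Cre-negative, Rag-deficient mice.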